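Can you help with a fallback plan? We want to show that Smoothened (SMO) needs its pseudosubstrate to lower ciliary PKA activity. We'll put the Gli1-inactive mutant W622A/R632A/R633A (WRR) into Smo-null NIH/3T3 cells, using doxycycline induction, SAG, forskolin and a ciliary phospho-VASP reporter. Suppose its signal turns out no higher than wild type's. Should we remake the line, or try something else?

Before rebuilding anything, notice that you'd be judging the line by a result borrowed from another assay. A defect in one function doesn't guarantee a defect in every readout associated with it, so a correct construct can look wrong.

WRR's credentials are transcriptional, and it can go on suppressing this reporter without inducing Gli1. Why remains open. A new line could cost weeks and give the same answer, and you might then wrongly dismiss the pseudosubstrate altogether.

Try A635S next. It is intended to turn that motif into a PKA substrate, and it does weaken suppression, although perhaps not to the null level. Not every lab sees the same pattern, so compare null, wild type, WRR and A635S yourself, at matched ciliary SMO levels, measuring Gli1 mRNA alongside the stain.

If WRR stays low, test Gαi/o dependence with pertussis toxin at 100 ng/mL for 16 hours, confirming that it blocks suppression by SSTR3. Expect WRR's suppression to survive. A SAG titration might uncover a partial defect, but that is untested. Report the reporter and Gli1 results individually, even if they conflict.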